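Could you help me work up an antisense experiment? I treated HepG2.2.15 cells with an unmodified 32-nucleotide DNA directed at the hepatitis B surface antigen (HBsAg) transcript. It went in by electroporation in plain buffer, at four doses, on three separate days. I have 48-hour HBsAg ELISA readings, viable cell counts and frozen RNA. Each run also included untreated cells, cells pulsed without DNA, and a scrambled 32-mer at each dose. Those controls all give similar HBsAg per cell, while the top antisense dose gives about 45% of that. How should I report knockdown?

HBsAg accumulates in the medium as cells translate the viral transcript and secrete the protein. A lower reading can therefore reflect less RNA, fewer cells or reduced release.

Delivery can contribute when short DNA is complexed with branched polyethylenimine (PEI). Those complexes can roughly halve secreted HBsAg in healthy cells without any targeting, and a reagent-only control will miss it. You electroporated the DNA in plain buffer, so no such complex was present. Your scrambled control also agrees with your other controls. The ordinary analysis applies.

1. Subtract the assay blank and convert the readings to concentrations using the standard curve. Dilute and reassay any samples above its range, because saturation distorts ratios.

2. Divide each concentration by its viable cell count. Electroporation can kill cells, and uneven recovery would otherwise look like a change in secretion.

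3. Average the technical replicates within each day, and calculate knockdown as 1 − (antisense/pulsed control). Your top dose gives 1 − 0.45, or about 55%. Using the scrambled control as the denominator should give much the same answer.

4. Plot knockdown against dose, showing each day's value with the mean and spread. Your sample size is three independent runs. Display the untreated and scrambled results as well, so readers can see their agreement.

5. Measure the target transcript in your frozen RNA by RT-qPCR, using stable reference genes. Treat with DNase and include a reaction without reverse transcriptase, since these cells contain viral DNA. If the oligonucleotide acts by degrading RNA, the transcript should fall relative to the controls.

You can report about 55% knockdown of secreted HBsAg at the top dose, stating the delivery method and collection time. There is no carrier background to correct for, and no need to repeat the work with another delivery method on that account.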